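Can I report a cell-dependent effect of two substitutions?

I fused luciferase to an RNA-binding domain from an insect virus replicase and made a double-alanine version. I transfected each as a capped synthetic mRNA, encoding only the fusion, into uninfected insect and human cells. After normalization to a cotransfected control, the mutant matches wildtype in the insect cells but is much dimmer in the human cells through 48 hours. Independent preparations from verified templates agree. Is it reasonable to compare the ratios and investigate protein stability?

Your light comes from ribosomes translating the molecules you delivered. Those messages are used for a while and then decay, so the readings reflect RNA survival, translation, and the folding and lifetime of the fusion protein.

A similar pattern would need more care with a self-amplifying RNA. There, polymerase errors can restore the wildtype sequence, and the restored genomes can multiply until a defective mutant looks healthy in one host. You would have to sequence RNA from those cells before interpreting the difference.

Your messages encode only a binding domain and luciferase, however. Nothing copies them, so there is no way for a rare wildtype molecule to take over. You can attribute the signal to the mutant without sequencing it back out of the cells.

Divide normalized mutant signal by normalized wildtype signal within each line and time point, and report the variation across independent transfections. Then measure protein turnover, with RNA abundance alongside it. Keep culture temperature in mind, because a marginally stable protein may fold better in the cooler insect cultures.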